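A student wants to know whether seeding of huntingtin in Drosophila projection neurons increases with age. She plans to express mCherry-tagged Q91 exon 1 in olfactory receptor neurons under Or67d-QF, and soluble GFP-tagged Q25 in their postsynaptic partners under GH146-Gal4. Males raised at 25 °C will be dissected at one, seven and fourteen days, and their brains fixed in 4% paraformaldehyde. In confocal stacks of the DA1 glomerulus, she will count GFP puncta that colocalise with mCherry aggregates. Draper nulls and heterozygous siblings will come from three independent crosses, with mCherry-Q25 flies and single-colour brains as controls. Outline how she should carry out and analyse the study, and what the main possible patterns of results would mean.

More double-labelled puncta at later ages would indicate that seeding accumulates, while flat counts would suggest an early plateau or balanced clearance. Fewer in Draper nulls would implicate engulfment, and similar counts would suggest Draper is dispensable. She should image identically, set thresholds with single-colour brains, count blind, and model counts per fly by age, genotype and their interaction, blocking by cross. The mCherry-Q25 controls should have almost none.

Could the puncta be glial? That would require appreciable GFP-Q25 in glia around DA1, but GH146-Gal4 labelling there is dominated by projection neuron dendrites. A rise therefore supports seeding accumulating in projection neurons as the flies age.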